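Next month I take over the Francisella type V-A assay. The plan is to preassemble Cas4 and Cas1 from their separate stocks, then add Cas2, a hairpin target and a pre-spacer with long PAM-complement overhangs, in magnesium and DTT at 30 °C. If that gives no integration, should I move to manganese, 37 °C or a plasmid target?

All three options keep the preassembly, a habit borrowed from related systems. Putting partners together helps if one stimulates the other, but if it inhibits, I carry the block into every new condition. Here I'd be pairing the trimming nuclease with the integrase, and could spend weeks on changes that aren't known to rescue anything.

Separately purified Cas1 shuts this Cas4 down, possibly by binding it or hiding the DNA, so I'll change the order first. The pre-spacer gets about 5 µM Cas4 by itself for 30 minutes at 18 °C, with a time course to confirm that shortened DNA lasts. Then come 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. My fallback is to co-express and co-purify all three proteins.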